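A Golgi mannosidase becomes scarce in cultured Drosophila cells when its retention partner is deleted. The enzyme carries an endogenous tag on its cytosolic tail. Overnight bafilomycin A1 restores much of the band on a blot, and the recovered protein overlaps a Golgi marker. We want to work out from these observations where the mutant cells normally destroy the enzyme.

Blot lysosomes isolated without bafilomycin for the enzyme and its fragments, comparing wild-type and mutant cells, each untreated or given E64d, leupeptin and pepstatin A for 24 hours. This follows from a balance:

Lysosomal amount ≈ delivery rate × survival time after arrival.

Prolonged bafilomycin lengthens survival but can also cut delivery, apparently by blocking Golgi exit, so Golgi rescue cannot locate normal destruction. Without drugs, survival may be brief, leaving only fragments that staining misses. Protease inhibitors lengthen survival to expose delivery. Check this in fly cells, treating negatives as inconclusive.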